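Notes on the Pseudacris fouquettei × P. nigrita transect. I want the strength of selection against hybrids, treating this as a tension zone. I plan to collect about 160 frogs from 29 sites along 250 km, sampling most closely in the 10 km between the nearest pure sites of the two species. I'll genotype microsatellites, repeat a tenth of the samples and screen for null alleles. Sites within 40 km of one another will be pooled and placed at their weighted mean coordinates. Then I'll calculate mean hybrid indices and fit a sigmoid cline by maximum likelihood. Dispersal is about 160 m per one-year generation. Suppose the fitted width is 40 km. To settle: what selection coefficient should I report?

For a tension zone with heterozygote disadvantage, I would use s ≈ 8σ²/w². With σ = 0.16 km and w = 40 km, that gives about 0.00013.

But pure sites of the two species lie only 10 km apart, so the transition should fit within roughly that distance. Pooling sites within 40 km merges my closely spaced central sites, and probably pure sites from both sides, into one intermediate point. The nearest remaining points are then tens of kilometres away, so the fit cannot resolve the steep section. A 40 km width most likely reflects my pooling distance. Because width is squared, an inflation of fourfold or more understates selection at least sixteenfold.

I shouldn't report 0.00013. I should refit with every site at its own coordinates, using individual hybrid indices or a likelihood that accounts for small samples. I expect a width of about 10 km or less, implying s of roughly 0.002 or more; 5 km would give 0.008. I'll report the refitted value with its interval, as effective selection conditional on the dispersal estimate and equilibrium, or as a lower bound if the centre remains unresolved.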